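A tracer injection is meant to tell us where a neuron sends its axon. In developing mouse cortex, people label cells projecting to lower brain regions and call the rest forebrain-projecting. But small injections miss the earliest-born group, and the apparent birth order can flip. Whenever you argue from a negative, you depend on how far your method reached.

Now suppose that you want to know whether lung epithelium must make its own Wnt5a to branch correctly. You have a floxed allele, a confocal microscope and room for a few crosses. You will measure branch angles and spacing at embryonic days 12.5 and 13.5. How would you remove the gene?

Whatever you choose must reach an entire population, because members that escape can carry on the job. Your Cre is the injection, and undeleted cells are the missed neurons. These cells can also supply their neighbours, so you might wrongly exclude the epithelium as a source.

Don't choose on early onset alone. Shh-Cre can leave branching normal where later Sox9-Cre disturbs it, probably because Shh-Cre deletes this allele incompletely. Not every lab finds the same, so check in your own animals. Use both drivers, each with Cre-only controls, and probe the floxed exon cell by cell during branching. Exclude effects from Sox9-Cre in cartilage precursors, and score branches formed after it becomes active. Until you show near-complete loss, a normal lung means only "no defect detected with this driver at these stages".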